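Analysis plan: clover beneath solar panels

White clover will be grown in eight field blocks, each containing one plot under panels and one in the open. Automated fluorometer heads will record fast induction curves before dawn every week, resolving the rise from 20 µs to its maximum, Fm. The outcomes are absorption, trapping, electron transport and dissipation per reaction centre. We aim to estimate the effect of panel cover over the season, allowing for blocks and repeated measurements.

The conventional first step would be to model the exported fluxes directly. However, shade can alter excitation sharing between photosystems, which flattens the early rise and can create or reverse treatment effects.

From fluorescence at 50, 100 and 300 µs and 2 ms (FJ), we will calculate:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

Each curve's fluxes, calculated from F50, will be multiplied by its own 1 + C. Because this correction remains debated, we will analyse both versions and label effects that vanish or reverse as model-dependent.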